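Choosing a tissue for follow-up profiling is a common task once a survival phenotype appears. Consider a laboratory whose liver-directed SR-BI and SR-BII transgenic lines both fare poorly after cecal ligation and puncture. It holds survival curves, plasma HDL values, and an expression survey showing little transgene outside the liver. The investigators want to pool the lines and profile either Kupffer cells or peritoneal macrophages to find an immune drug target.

Give every genotype, including wild-type, a steroid arm and a vehicle arm before choosing any cells. Hepatic SR-BI can leave resting adrenals almost without lipid, probably by diverting their HDL supply. Profiling could then mistake consequences of hormone shortage for a primary immune defect. Organize the work as follows.

1. Measure reserve at baseline and 24 hours after surgery, using about five mice per group. Stain adrenal cryosections with Oil Red O and calculate 100 × droplet area / cortical area. Counterstain to outline nearly blank cortices, and include wild-type tissue in every batch. Plasma HDL is no substitute. Check it by both ELISA and enzymatic assay on the same samples, with sex-matched controls.

2. Compare septic corticosterone across genotypes, using about eight mice each. An increase over baseline can still be insufficient.

3. Allow about 17 mice per survival arm for a large rescue, and more to test an interaction. Immediately after surgery, inject 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate subcutaneously, in 20 mL/kg saline with 3% dimethyl sulfoxide. Give half doses daily for four more days. Add a glucocorticoid-only arm to learn whether that suffices.

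4. Measure benefit against the same genotype's vehicle arm. Steroids can kill controls that would otherwise survive, closing the gap without rescuing anything.

5. Check that any benefit agrees with the lipid and hormone findings, since steroids also dampen inflammation directly.

6. Decide separately for each line. Similar mortality can have different causes, and losing about half the adrenal lipid need not impair hormone output.

A depleted, hormone-deficient line that is rescued needs its adrenal deficit corrected before immune profiles can suggest direct targets. A line with adequate corticosterone and no rescue is a better candidate for profiling now. Do not pool the two kinds. The evidence is narrow, covering males with early, antibiotic-treated sepsis, so let your own measurements decide.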